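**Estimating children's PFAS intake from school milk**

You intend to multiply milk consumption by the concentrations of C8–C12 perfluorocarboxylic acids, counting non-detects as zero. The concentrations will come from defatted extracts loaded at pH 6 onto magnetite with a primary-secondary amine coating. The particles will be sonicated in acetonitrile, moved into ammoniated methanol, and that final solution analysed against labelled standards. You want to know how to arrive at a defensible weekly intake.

**Likely fault:** Intake may come out too low. Acetonitrile releases these PFAS, so discarding it can turn real contamination into non-detects, even when corrected spike recoveries look good.

**Fix:** Elute by sonicating for 30 seconds in plain acetone, without base, and analyse that.

**Check:** Complete release is not established. If you retain extra steps, save every fraction from spiked milk and a blank, adding labels only after collection. Compare each with the spike loaded, and trace substantial missing or unbound amounts first.

Calculate intake only once every wash or eluate holding much PFAS is included.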